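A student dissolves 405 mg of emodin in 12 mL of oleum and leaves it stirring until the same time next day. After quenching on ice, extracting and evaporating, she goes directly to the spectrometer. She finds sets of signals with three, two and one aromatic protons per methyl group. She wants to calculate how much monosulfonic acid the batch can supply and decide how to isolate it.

Each sulfonation replaces one of emodin's four aromatic protons, so these sets represent mono-, di- and trisulfonated molecules, in amounts M, D and T. An integral I is proportional to amount times proton count n, so comparing I/n with an internal standard gives each amount.

In oleum, excess sulfur trioxide favors substitution. Quenching removes that driving force and permits the reverse reaction, presumably acid-catalyzed hydrolysis. Losing a group preserves the emodin skeleton, so M + D + T stays constant provided no parent emodin forms.

The stopping point cannot be derived from directing effects. Empirically, for emodin, both D and T fall essentially to zero, leaving one isomer. Therefore:

M(final) ≈ M(initial) + D(initial) + T(initial).

Counting only M(initial) underestimates the supply, and immediate separation wastes the other two terms.

She should consequently stir everything, without neutralizing, in acetonitrile/hexane at room temperature for about three hours. Spectra of both layers and any solid at one and three hours will test the balance, and chromatography follows once D and T vanish. Other substrates need their own measured endpoints.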